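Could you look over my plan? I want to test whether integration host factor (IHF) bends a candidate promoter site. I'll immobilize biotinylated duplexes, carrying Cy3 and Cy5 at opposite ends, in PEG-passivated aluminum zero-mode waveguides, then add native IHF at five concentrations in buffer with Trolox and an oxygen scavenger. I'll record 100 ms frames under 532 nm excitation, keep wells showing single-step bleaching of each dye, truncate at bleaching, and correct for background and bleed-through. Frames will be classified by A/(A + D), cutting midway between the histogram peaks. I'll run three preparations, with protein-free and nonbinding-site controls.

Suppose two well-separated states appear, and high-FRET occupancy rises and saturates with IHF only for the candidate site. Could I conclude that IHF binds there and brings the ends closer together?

Let's start with what besides bending could move A/(A + D). Aluminum walls alter excitation, quenching and emission, and they need not affect Cy3 and Cy5 equally. Our ratio therefore cannot be converted into a distance using an open-solution calibration. But we only need the direction of a change, and bound and free DNA share the same tether in the same well. Variation in position could broaden the peaks, yet it would hardly produce a population that grows and saturates with IHF for just one sequence.

Next, the bound state puts a protein near the dyes, and that can brighten Cy3. This works mainly by slowing a nonradiative decay route, which raises donor emission and transfer to the acceptor together, leaving their ratio largely unchanged. Brightening of Cy5 could raise the ratio, but a modest brightness change is an unlikely source of two well-separated states. General sticking to dyes or DNA ends should also appear with the nonbinding duplex. The IHF is unlabeled, so it contributes essentially no fluorescence.

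Could the low state simply be a dark acceptor? Requiring a bleaching step for each dye and truncating there removes missing or bleached acceptors, along with multiply occupied wells. Trolox suppresses blinking, and the protein-free sample shows where intact, unbound DNA sits. Frames of 100 ms could blur fast exchange, but well-separated peaks suggest that most dwells outlast a frame, and they make the exact cutoff unimportant. Confinement or surface losses might change the IHF concentration inside the wells, which would shift the apparent affinity without creating sequence specificity.

None of these risks plausibly explains the whole pattern, so I would go ahead as planned. Given those results, we could be quite confident that IHF binds the candidate site and brings the duplex ends closer together, as expected for bending. The risk of an optical artifact is small for that qualitative claim, which requires no absolute distance or bend angle.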